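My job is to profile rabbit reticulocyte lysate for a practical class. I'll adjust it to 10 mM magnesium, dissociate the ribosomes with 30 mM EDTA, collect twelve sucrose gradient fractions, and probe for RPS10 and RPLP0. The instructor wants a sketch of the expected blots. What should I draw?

Drawing each protein under its subunit assumes that a complex stays whole when its chemical surroundings change. Loosely held pieces often don't. I remember that bacterial formate hydrogenlyase, purified without oxygen in a hydrogen-containing atmosphere, keeps its hydrogenase activity but sheds one subunit, possibly because hydrogen alters a metal site.

My change is removing the magnesium that keeps rRNA compact. If proteins fall away, students could decide that a subunit had vanished.

Human RPS10 apparently ends up entirely in the lightest fractions after this treatment, while RPLP0 partly parts from 28S rRNA. I'll pencil that in, though for rabbit it's only a suspicion. Beforehand, I'll run treated and untreated lysate, locate 18S and 28S in all twelve fractions, and blot them all. I'll label the subunits from the RNA.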